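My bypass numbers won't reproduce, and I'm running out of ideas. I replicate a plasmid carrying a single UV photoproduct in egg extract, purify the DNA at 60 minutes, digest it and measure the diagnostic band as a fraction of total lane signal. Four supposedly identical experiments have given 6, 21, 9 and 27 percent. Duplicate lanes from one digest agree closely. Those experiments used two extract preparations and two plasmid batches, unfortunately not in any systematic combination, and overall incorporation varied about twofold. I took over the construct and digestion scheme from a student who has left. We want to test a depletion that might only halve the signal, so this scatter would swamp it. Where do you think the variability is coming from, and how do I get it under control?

I'd suspect the plasmid batches first, then the extracts, though your duplicates only clear the gel and quantification. Run both plasmids in both extracts on one day, with independent duplicate reactions and an undamaged control, sampling at 30, 60, 120 and 180 minutes.

1. If the signal follows the plasmid, suspect lesion-free molecules, which mimic bypass, or nicks that label by repair. Check lesion content (T4 endonuclease V for a CPD), repurify closed circles and use geminin to reveal replication-independent labelling.

2. If it follows the extract, 60 minutes may fall on the steep part of differently timed curves. Compare time courses, then use one pooled, aliquoted extract at a fixed DNA concentration.

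3. If independent replicates disagree, suspect clean-up or partial digestion. Split one sample, process the halves separately and spike in a control plasmid.

Before running this, map the inherited digest against the sequenced construct. Check whether the undamaged sister strand, repaired molecules or partial digests could give your diagnostic band. If so, change the digest or use a strand-specific probe. Normalise to a lesion-free fragment of the same plasmid, since total lane signal includes variable background.

Test the depletion against a mock from the same extract on the same day, with an add-back and at least three paired repeats. A halving should be much easier to see within pairs.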